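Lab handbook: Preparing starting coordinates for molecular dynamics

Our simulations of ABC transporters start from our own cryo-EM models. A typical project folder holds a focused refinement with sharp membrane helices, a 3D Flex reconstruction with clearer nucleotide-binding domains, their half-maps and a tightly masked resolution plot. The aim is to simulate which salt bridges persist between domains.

The two flexible half-maps share one deformation model. They may therefore share noise, which tight masking can conceal and which could become false starting contacts.

1. Plot both reconstructions' FSCs from unfiltered halves, unmasked and identically masked, because solvent correlation disappears under the mask.
2. Inspect through Nyquist. An unmasked plateau, bump or rise unique to 3D Flex suggests overfitting, so record its onset. If both show it, check for duplicate particles.
3. Compare local resolution and density by domain, since gains vary. A clean curve with improved density permits flexible-map refinement, although bias remains possible.
4. If the curve is suspect, use that map only for mobile domains resolved clearly coarser than the onset. Filter to their local resolution and fit known structures with distance restraints, because finer detail is unreliable.
5. Then refine everything against the focused map, with reference restraints to preserve those fits. Check helix placement and model-map FSC.
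6. Archive the curves and each domain's source map, so nobody mistakes assumed salt bridges for observed ones.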